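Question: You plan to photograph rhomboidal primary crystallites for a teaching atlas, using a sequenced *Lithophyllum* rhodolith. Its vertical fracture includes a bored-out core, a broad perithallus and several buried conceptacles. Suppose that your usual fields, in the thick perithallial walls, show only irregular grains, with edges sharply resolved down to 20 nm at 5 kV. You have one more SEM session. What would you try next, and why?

Model answer: Poor resolution is the obvious suspect, but an instrument resolving 20 nm would easily outline plates more than ten times that size. More telling is that every attempt samples the same kind of tissue. A structure may be distinct in one region of an organism and unrecognisable in another, so repeated failure in one region says little about the rest.

In *Lithophyllum*, perithallial crystallites can look ragged or granular although regular plates occur elsewhere in the specimen. Dissolution and recrystallization are a possible, unconfirmed reason. Taking more of the same fields could waste the session, and lead me to discard a good specimen or caption it as a granular type. The epithallus is a poor second choice, since it shows clear rhomboids only occasionally.

I would move to the hypothallus, where the plates tend to be best defined. Boring has probably removed the original basal layer, so I would search at low magnification for a secondary hypothallus, the prostrate cells overgrowing a conceptacle roof near the pore canal. At the boundaries between its filaments I would photograph the outermost wall layer, excluding the radial secondary rods and the grainy lumen lining. The targets are thin rhomboids about 0.3–0.4 µm across, seen face-on, since edge-on plates resemble rods.

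Because laboratories report mixed results, I would check several hypothallial cells against the perithallus at identical settings, and name the tissue in each caption.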